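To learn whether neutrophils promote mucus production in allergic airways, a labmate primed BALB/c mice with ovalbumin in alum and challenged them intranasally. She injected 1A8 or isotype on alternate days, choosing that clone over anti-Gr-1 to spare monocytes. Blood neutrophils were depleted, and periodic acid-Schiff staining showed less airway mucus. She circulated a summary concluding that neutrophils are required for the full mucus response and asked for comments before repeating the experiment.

The conclusion is premature because nobody counted lung eosinophils. Alum priming makes them abundant after challenge, and many can express low to moderate Ly6G. The antibody may therefore have removed them too, which a blood neutrophil count would never reveal. The repeat should include the following steps.

1. Stain lung eosinophils for Ly6G in challenged mice that have not had 1A8. Include a fluorescence-minus-one control, as the signal may be dim. Evidence on how common this expression is remains limited, and naive animals may mislead.

2. Define both granulocytes independently of Ly6G. Bound 1A8 blocks staining, and demanding Ly6G-negative eosinophils throws away the susceptible ones. Eosinophils are CD11b-positive, Siglec-F-positive and CD11c-low, with high side scatter. Neutrophils can be gated as CD11b-positive, Siglec-F-negative and Ly6C-intermediate. Confirm both on cytospins.

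3. Obtain absolute lung counts of eosinophils, neutrophils and CD4 T cells. For each, percent loss equals 100 × (1 − treated count / isotype count). This step decides whether her original interpretation can stand.

4. If eosinophils decrease, add anti-CCR3 with a separate isotype group. Verify that it leaves neutrophils in place and clears eosinophils at least as well as 1A8.

A neutrophil contribution is supported if 1A8 reduces mucus with eosinophils intact, or if anti-CCR3 leaves mucus unchanged. If both antibodies reduce it, eosinophil loss could account for both effects, and giving 1A8 to eosinophil-deficient mice can expose an additional neutrophil role. If neither works in the repeat, neither cell appears necessary at the depletion reached, and CD4 T cells and IL-13 should be tested next.

A fall in eosinophils would not itself prove that they drive mucus. Nor would it prove direct depletion, since neutrophils may help recruit them. Meanwhile, her summary should state that anti-Ly6G treatment reduced mucus, implicating Ly6G-expressing cells that may include both populations.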